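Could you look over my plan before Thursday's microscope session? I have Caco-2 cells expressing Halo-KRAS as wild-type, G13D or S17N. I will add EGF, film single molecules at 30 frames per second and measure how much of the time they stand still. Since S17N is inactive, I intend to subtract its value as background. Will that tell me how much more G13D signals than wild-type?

Use serum-starved wild-type as your reference, because subtracting S17N could give negative values. Any slow partner can stop KRAS, and S17N clings to its activator, SOS1. After EGF, SOS1 may be trapped twice as much as the effector BRAF, which could put S17N above G13D.

Film both partners at the same times after EGF as your variants. Predict each variant's trapping by summing, over its free and bound states, time share multiplied by trapped fraction. Findings vary between labs, so check S17N–SOS1 colocalization in your cells, and confirm activation with a KRAS-GTP pull-down.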